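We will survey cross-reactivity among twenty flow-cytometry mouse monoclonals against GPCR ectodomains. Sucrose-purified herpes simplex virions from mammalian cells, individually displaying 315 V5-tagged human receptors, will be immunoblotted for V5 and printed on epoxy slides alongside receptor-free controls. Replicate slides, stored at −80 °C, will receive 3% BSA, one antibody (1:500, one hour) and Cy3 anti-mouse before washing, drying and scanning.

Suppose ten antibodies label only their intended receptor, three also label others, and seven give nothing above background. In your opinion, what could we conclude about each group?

A bright spot means that mouse antibody remained on a virion preparation after washing. One possible source besides the receptor is the herpes simplex gE/gI complex, which binds IgG Fc. It binds human and rabbit IgG well but mouse IgG poorly, so it should matter little for these primaries. Any binding of the secondary, or binding to shared viral or host proteins, would also appear across the array and on receptor-free controls, and would not explain a few selective spots.

Receptor presentation is another concern. Budding preserves membrane topology, leaving ectodomains facing outward, and mammalian cells supply a lipid bilayer and glycosylation. Wholesale inversion or misfolding is therefore unlikely, and recognition of the intended targets by thirteen flow-cytometry antibodies argues directly against it. Individual receptors could still be scarce or lose an epitope, since the V5 blot establishes incorporation but not folding. That limits the interpretation of particular blanks without undermining the survey.

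The single dilution also matters mainly for the blanks. A stock of 0.5 mg/mL would give 1 µg/mL, or roughly 7 nM, which is adequate for a good antibody. A dilute, ready-to-use reagent or a weak binder could fall below detection.

The results can largely be read as they stand. The ten antibodies are selective for their targets among the 315 displayed receptors at the concentration tested. The three are probably truly cross-reactive, and the extra targets merit confirmation by flow cytometry on cells expressing each one. The seven show no detectable binding under these conditions, which leaves their specificity unassessed. Where the target is V5-positive, poor antibody performance is a credible explanation, and titration on receptor-expressing and parental cells would distinguish it from insufficient concentration or an epitope missing from the array.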